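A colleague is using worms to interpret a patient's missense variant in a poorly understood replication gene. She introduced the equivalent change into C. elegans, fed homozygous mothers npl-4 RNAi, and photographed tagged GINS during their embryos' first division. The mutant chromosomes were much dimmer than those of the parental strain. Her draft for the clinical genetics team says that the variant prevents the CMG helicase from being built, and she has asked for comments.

As drafted, the report could assign the variant to the wrong step. A helicase that is built but never switched on can also be missing at mitosis, as happens after SLD-2 depletion. Inactive CMG might be less stable, though that explanation is unproven. The deciding observation comes much earlier, when replication starts on chromosomes still condensed from meiosis. Unwinding loosens them, so either defect holds them compact long enough to reveal what is bound.

1. Put tagged GINS and histone into the variant strain, and leave out npl-4 RNAi.
2. Prepare untreated parental embryos, dnsn-1 RNAi embryos as the assembly control, and mcm-10 deletion embryos as the slow-activation control.
3. Find the female pronucleus next to the polar body, and film from the end of meiosis II until decondensation. This timing matters most, because the opportunity has passed by pronuclear migration.
4. Measure the delay and the ratio of chromosomal to nucleoplasmic GINS. Let the controls define the thresholds.
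5. Report defective assembly if condensation is prolonged and GINS is absent, after verifying licensing and nuclear GINS levels. Suspect defective activation if condensation is prolonged and GINS persists, and then check for CDC-45. Validate that reporter, since mCherry can partly impair CDC-45.
6. Corroborate an activation defect. A brief EdU pulse should show less early synthesis, although failed assembly does that too. A strong block should prevent TIM-1 accumulation and give few RPA foci, unlike rnr-1 RNAi. Also test whether the protein needs CDC-45 or GINS to bind chromatin, as known activators do.
7. If little changes, consider residual function or redundancy. In an mcm-10 deletion background, a weakened, partly redundant activator should extend the delay while CMG still accumulates.

If assembly does fail, the report should add that this test cannot exclude a further role in activation.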